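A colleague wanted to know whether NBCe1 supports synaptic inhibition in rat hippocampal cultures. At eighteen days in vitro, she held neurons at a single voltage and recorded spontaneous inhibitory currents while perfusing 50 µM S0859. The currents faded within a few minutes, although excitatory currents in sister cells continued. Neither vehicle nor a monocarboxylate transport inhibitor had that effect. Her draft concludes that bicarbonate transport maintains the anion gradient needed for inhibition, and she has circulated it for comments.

The conclusion does not follow yet, because S0859 at this concentration can itself shut down postsynaptic GABA-A responses. Rapid loss of inhibitory currents with excitation spared is just how that action would appear. Her controls address the solvent and monocarboxylate transport, but neither tests the receptor. Adding a washout or showing acidification would leave the same gap.

The most useful change is to record at several voltages. At a single voltage, a current can vanish because its driving force has gone or because the channels no longer conduct. She should evoke responses with focal 30 µM isoguvacine in tetrodotoxin, which removes dependence on network firing. She should do so before, during and after treatment, keeping her culture age, dose and timing, with a whole-cell solution of defined chloride and strongly buffered pH.

Fitting I = g(V − E_GABA) then separates the explanations. An altered gradient mainly shifts E_GABA, whereas inhibited receptors give a smaller g. She should report 1 − g_drug/g_baseline beside the same quantity for vehicle, since responses can run down. If g falls, she should titrate gabazine to an equivalent block and repeat her original recording. A comparable loss would show that receptor inhibition could suffice.

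Her actual hypothesis is better tested by knocking down or deleting NBCe1, with pH recovery measured to assess transport. Resting pH, chloride and E_GABA may stay normal, so she must measure them. If S0859 still removes the currents in cells lacking NBCe1, the effect does not require that isoform, though related transporters remain possible contributors.

The block is sparsely documented, and its independence from transport is presumed rather than proven. The draft should therefore say that S0859 suppressed inhibitory currents and that the two mechanisms remain unseparated. A transporter claim must wait until a manipulation that preserves GABA-A conductance reproduces the effect.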